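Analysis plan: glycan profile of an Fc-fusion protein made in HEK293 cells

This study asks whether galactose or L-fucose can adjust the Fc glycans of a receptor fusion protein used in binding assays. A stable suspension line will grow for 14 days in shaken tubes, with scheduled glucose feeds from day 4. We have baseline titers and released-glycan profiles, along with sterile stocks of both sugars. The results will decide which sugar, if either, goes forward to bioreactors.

Dosing. Each sugar will replace a share of the glucose feed. Small boluses on top of full glucose can make a useful precursor look inactive, possibly because it stays scarce relative to glucose. Close agreement among replicates would not reveal that error.

1. With S as the usual mass of glucose per feed and f as the fraction replaced, cultures will receive f × S of test sugar and (1 − f) × S of glucose at every feed from day 4. Each mass divided by its stock concentration gives the volume. Controls will receive glucose alone.
2. Galactose will be tested at 10, 21, 42 and 83%, and fucose at 8, 17, 33 and 67%. Combinations will initially total less than about 85%.
3. We will monitor residual glucose, viability and osmolality, particularly with fucose, which supplies little energy. If glucose runs out, we will reduce f, since routine top-ups would alter the ratio.
4. Endpoints will be titer, galactosylation and complex afucosylation. The last is total afucosylated minus high-mannose glycans, calculated before normalizing to controls, because fucose can lower both groups.
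5. We will select the lowest fraction giving a useful shift at acceptable titer. High fucose fractions may cost about a fifth of the yield without added benefit.
6. Hits will be confirmed with the production line in pH-controlled bioreactors, where effects may be larger.

Interpretation. Any negative bolus result will be recorded as inactive under that regimen and retested by replacement before the sugar is dropped.

Limits. Support comes from a few related CHO lines, findings elsewhere are mixed, and the ratio has not been separated from dose and timing. To check the approach in HEK293, additional tubes will receive identical test sugar doses and schedules on top of full glucose. Similar shifts in both arms would suggest that withholding glucose is unnecessary here.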